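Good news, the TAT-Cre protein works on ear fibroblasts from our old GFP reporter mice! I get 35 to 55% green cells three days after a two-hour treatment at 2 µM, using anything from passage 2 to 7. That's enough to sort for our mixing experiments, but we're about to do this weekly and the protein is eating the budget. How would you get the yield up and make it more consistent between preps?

I'd first standardise the cells and treat without serum, which inhibits uptake. Freeze a large batch at passage 2, use it by passage 4, and plate the day before for about 70% confluence. Rinse well and add freshly diluted TAT-Cre in just enough medium to cover them. Keep single-use protein aliquots at −80 °C.

Then compare 0.5, 1 and 2 µM for two, six and sixteen hours in a 24-well plate, choosing by live green cells per microgram. If yield stalls, try 100 µM chloroquine for an hour during treatment to aid endosomal escape, watching for toxicity. If it still plateaus, the reporter may be partly silenced, as randomly inserted ones like Z/EG can become methylated and resist Cre. That may not apply to your fibroblasts, so test ROSA26-YFP cells alongside before buying more Cre.

The biggest saving is that recombination is permanent. Unless you need freshly recombined cells, sort once, expand and freeze weekly vials alongside passage-matched controls. Otherwise, adenoviral Cre is usually cheaper and often exceeds 80% with a responsive reporter.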